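It is tempting to say that if an inhibitor of cluster formation on amyloid fibrils abolishes membrane leakage, the damaging clusters must have formed on fibrils. Yet the inhibitor can also neutralise finished clusters. Those made from free protein fall silent too, and are assigned the wrong birthplace.

Artery researchers risk a similar misreading. They inhibit a lipase to see whether the lipid it destroys will then relax vessels more. High doses reportedly slacken the vessels unaided, imitating the hoped-for result. The mechanism is unknown, but in both cases an unplanned action is read as evidence about the planned one.

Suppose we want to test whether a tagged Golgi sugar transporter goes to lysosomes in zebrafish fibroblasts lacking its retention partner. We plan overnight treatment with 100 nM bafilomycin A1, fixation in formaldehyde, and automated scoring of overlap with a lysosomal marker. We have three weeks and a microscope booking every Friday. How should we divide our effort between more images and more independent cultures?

Before counting anything, notice that every observation would be made under a single inhibitor. If it changes a second process affecting the score, every replicate inherits that bias.

Our overlap score corresponds to the leakage or the vessel tension, and the unplanned action concerns transport. Bafilomycin disables acidification in the Golgi too. After long exposure, poorly retained enzymes can pile up there, apparently unable to leave. Whether a fish transporter does so needs checking, but we might spend three weeks obtaining a precise underestimate of lysosomal delivery.

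Spend them on independent lysosome preparations without bafilomycin, perhaps one a week. Each needs four cultures: wild type and mutant, with and without E64d, leupeptin and pepstatin A. Those inhibitors matter because digestion can erase the evidence of arrival. Feed dextran-coated magnetite on Monday, and begin the 24-hour chase and inhibitor treatment on Tuesday. On Wednesday, homogenize without detergent, capture the lysosomes and fix matching coverslips for Friday. Check the fractions for Golgi and ER contamination, then blot for the transporter and for fragments that images can miss, normalizing to a lysosomal membrane marker.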